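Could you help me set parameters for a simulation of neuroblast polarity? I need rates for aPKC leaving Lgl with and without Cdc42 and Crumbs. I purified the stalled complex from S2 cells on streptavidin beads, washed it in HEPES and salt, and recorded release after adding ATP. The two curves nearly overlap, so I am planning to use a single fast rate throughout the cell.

Remeasure before fixing that parameter. Washing probably removed bound ADP, so your curves may describe empty kinase that skips the regulated exchange step. Your model would inherit an inflated basal rate.

Preincubate the beads with 10 µM ADP and 10 mM MgCl₂ until longer loading no longer lowers ATP-only release. Add 100 µM ATP directly, with or without regulators, keeping the nucleotide ratio identical. Fit each normalized retention curve to F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k. Use those rates, noting that ADP occupancy in cells is an assumption.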